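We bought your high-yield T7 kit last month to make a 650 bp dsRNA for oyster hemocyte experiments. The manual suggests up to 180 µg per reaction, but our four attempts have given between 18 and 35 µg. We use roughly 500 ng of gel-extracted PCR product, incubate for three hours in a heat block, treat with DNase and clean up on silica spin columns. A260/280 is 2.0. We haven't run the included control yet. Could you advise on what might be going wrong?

The most likely causes are the template and losses on the column. The 180 µg figure is a best case, but you should be able to improve on your yield. Please run the control beside your template, and save 1 µL of each before cleanup to compare on a gel with the same fraction of each eluate.

If only your reaction is weak, suspect salt or ethanol carried over from gel extraction, or UV damage. Provided the PCR gives one band, purify it directly and use 1 µg per 20 µL. Otherwise, reamplify from the extracted band. Check that each T7 primer carries the full promoter with about five extra bases upstream. Incubate for six hours or overnight at 37 °C, using an air incubator or heated lid to limit evaporation.

A template with a promoter at each end can also yield severalfold less, probably because opposing polymerases interfere. If yours has this layout and stays weak, try transcribing each strand separately from a single-promoter PCR product, then annealing equal amounts. For routine production, consider outward-facing promoters, each transcribing one strand from its own target copy.

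If the RNA is plentiful before cleanup, check the column's capacity, since many hold only 10 to 100 µg. Split the reaction across columns and elute twice, or precipitate with 0.1 volume of 3 M sodium acetate and one volume of isopropanol, then wash with 70% ethanol.

If the control is weak too, warm the buffer until clear and repeat, assembling at room temperature. Should it still fail, send us the lot number and gel image so we can look into a replacement.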